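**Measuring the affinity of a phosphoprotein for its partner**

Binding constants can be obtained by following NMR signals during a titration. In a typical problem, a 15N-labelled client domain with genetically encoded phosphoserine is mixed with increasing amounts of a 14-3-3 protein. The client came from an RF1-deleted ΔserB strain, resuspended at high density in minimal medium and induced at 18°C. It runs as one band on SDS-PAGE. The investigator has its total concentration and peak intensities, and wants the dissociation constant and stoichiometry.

Both quantities depend on how much client actually carries phosphate. In a host without RF1, this production method allows extensive near-cognate reading of the amber codon, and unmodified chains may make up 90% of an apparently pure sample. Fitting with total concentration then distorts both affinity and stoichiometry.

Before fitting, separate the client on a Phos-tag gel alongside an unphosphorylated reference. Calculate f = S/(S + U), where S and U are the shifted and unshifted intensities.

If f is low, prepare new protein, because the spectra mainly report the wrong molecules. Introduce a non-inducing starter at 1% by volume into complete labelled medium, grow at 37°C and induce with 1 mM IPTG at an OD600 of 0.6–0.8. Leave the cells unconcentrated, and cool towards 25°C only for solubility. At 37°C, f can reach about 0.8–0.9, although its generality is uncertain and an unlabelled test of the client is advisable.

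Establish the new batch's identity by mass spectrometry, enrich it by ion exchange if necessary and remeasure f. Repeat the titration, using f times total concentration as the phosphorylated client concentration and allowing for signal from the unmodified remainder.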